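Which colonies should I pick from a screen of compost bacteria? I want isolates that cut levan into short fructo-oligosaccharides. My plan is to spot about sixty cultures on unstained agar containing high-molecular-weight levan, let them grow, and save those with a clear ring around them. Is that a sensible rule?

Save those with cloudy rings too. E. coli expressing the endo-levanase BT1760 can form a wide turbid halo on such agar, so picking only clear rings can lose active strains. Your isolates may behave differently, so check first. Spot active and heat-inactivated endo-levanase, some isolates and a known non-degrader on agar with and without levan, and watch for two days. Count turbidity if it needs active enzyme and levan and coincides with oligosaccharides on thin-layer chromatography (TLC). Otherwise, screen directly by TLC. Accept isolates whose halo plugs give an oligosaccharide ladder missing from distant and control agar.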